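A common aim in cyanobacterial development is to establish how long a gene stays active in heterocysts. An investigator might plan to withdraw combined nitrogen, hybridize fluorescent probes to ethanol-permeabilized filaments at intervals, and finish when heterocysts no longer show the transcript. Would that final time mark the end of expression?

A fluorescent spot requires both a transcript and a probe that reaches it. In Anabaena PCC 7120, heterocysts show cox2 signal until around 20 hours, lack it at 24 and show it again at 48, even in mature-looking cells. I suspect that the forming envelope causes the interruption by obstructing probes. Other systems need their own pilot series. Stage cells by pigment and envelope, discount times when a ribosomal probe labels only vegetative cells, and verify apparent losses by RT-qPCR. This investigator should sample through any blank to at least 48 hours.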